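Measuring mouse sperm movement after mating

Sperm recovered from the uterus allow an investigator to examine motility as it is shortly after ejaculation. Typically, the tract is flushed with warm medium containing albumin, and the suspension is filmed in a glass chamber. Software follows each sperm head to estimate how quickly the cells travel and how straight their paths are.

These estimates describe free swimming only on a nonadhesive surface, which albumin does not ensure. Although evidence is limited, expect roughly three quarters of fresh ejaculated sperm to adhere by the head, lowering apparent progress and linearity. Coat both glass faces, for example with a dried film of 0.5–1% agarose, rehydrated before use. Then validate it by watching one fresh ejaculate on coated and uncoated glass. No more than about one motile cell in ten should attach, and flagellar activity should be preserved. Epididymal sperm cannot validate a coating because they seldom adhere anyway.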